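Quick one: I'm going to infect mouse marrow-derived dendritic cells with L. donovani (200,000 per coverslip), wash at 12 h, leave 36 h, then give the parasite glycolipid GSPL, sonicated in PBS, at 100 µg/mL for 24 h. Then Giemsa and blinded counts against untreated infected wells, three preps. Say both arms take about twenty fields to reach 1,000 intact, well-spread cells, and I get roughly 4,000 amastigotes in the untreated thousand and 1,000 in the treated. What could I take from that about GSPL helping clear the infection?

Your counts work out to about four amastigotes per cell untreated and one treated. The first thing that could fake that is selective cell loss: 100 µg/mL of a sonicated glycolipid might kill or detach the heavily infected cells, leaving lightly infected ones to be scored. But removing three quarters of the parasites that way should take a substantial share of the cells with them, and both arms give about fifty intact, well-spread cells per field. Unless nearly all the parasites sit in a small minority of cells, which would be obvious on the untreated slides, this can't explain a fourfold difference.

The other question is whether the parasites were eliminated or merely stopped multiplying. Uptake should be equal, since you wash 36 h before adding GSPL. For growth arrest alone to produce the gap, untreated amastigotes would have to double twice in the 24 h of treatment. Intracellular L. donovani usually takes roughly a day or longer per doubling, so arrest could contribute, but is unlikely to account for it all. A coverslip fixed at 48 h, just before dosing, would measure the net fall directly.

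You could therefore take the result as good evidence that your GSPL treatment lowers an established intracellular burden by about 75% relative to untreated cells, very probably in part through parasite killing. Report the percentage of cells infected and amastigotes per infected cell from the same slides, and give the controls a matching volume of PBS. That supports saying GSPL helps clear the infection in these cultures at this dose. The clearance is partial, and the counts leave open whether GSPL activates the dendritic cells or acts on the parasites directly, and whether it would work in a mouse.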